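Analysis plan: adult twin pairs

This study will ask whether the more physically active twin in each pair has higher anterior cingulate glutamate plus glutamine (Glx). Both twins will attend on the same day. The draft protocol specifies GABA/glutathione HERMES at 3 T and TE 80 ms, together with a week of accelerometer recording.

We will add same-voxel short-TE PRESS and regress within-pair differences in its Glx on activity differences, adjusting for linewidth. HERMES could reverse which twin appears higher, since neither its sum nor its GABA difference spectrum reliably preserves PRESS rankings, however rescaled. The sum, despite averaging every transient without subtraction, is expected to show more relative between-person variation than the difference and may be sensitive to linewidth. Because laboratories disagree, we will check each measure's SD/mean, linewidth correlation and consistency with PRESS before linking the activity records.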